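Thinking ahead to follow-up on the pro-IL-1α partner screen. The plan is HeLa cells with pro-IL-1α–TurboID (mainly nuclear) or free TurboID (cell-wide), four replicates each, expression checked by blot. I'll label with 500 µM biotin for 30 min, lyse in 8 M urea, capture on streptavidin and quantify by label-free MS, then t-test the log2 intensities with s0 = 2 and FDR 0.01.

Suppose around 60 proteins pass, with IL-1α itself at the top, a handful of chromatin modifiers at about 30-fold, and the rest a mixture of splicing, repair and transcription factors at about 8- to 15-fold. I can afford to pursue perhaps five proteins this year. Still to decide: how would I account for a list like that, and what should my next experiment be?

The fusion and its control differ in location as well as in bait, so any nuclear protein could gain biotin simply because more ligase shares its compartment. As a rough estimate, if a quarter to a third of free TurboID is nuclear, against 80 to 90% of the fusion, the advantage is about threefold at equal expression. Producing 8- to 15-fold enrichment would require only about 5 to 10% of the control to be nuclear, and 30-fold would require about 3%. That is hard to reconcile with a small, cell-wide enzyme, unless the blot also shows considerably more fusion than control.

Location probably contributes to the ratios, then, but falls well short of explaining the top group. The margin is thinner for the lower group, since s0 = 2 favours large changes and could select some bystanders from the upper tail of a shifted nuclear population. The screen itself will show this, because the median enrichment of all quantified nucleoplasmic proteins provides a baseline. A value of a few-fold would leave the hits standing, whereas one near eightfold would undermine the lower group.

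Proximity also differs from binding. Thirty minutes of labelling marks neighbours as well as partners, so several chromatin modifiers could reflect contact with a single complex. Lysis in urea largely removes unlabelled passengers, but cannot make that distinction.

The likeliest account is that pro-IL-1α preferentially associates with chromatin-modifying machinery, with the weaker hits largely representing the surrounding transcriptionally active neighbourhood. The five candidates should come from the 30-fold group, favouring those with measured control intensities and covering different complexes. The next experiment should be co-immunoprecipitation of those endogenous proteins with pro-IL-1α lacking TurboID, from nuclease-treated nuclear extracts. Comparing full-length protein, the pro-domain and nuclear-targeted mature IL-1α would also map the association. Repeating the whole screen first is unnecessary unless the nuclear baseline proves unexpectedly high.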